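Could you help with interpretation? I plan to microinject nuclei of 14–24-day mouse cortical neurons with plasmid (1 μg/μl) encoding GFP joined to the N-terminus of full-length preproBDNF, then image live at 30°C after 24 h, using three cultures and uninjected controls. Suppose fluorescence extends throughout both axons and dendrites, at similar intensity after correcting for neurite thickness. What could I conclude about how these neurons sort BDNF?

The first thing to work out is what the GFP is attached to by the time you image it. PreproBDNF enters the ER using an N-terminal signal peptide. Putting GFP in front buries that signal behind roughly 240 residues, so the fusion will probably enter poorly and remain cytosolic. Even if the signal still works, cleavage would separate GFP from BDNF, most likely leaving the fluorescent part in the cytosol.

Either outcome predicts your result, because soluble GFP fills axons and dendrites in proportion to their volume. Secretory cargo should instead give puncta and a bright Golgi region. Overexpression could also overwhelm sorting, but that should still leave the signal in membrane compartments, so it is the weaker explanation. Uninjected controls cannot distinguish these possibilities.

You could therefore conclude nothing about BDNF sorting, including that it is unpolarised. The fluorescence would most likely be cytosolic GFP or mistargeted fusion protein. Move GFP to the C-terminus of mature BDNF, since placing it just after the signal peptide would track the cleavable prodomain. Compare with GFP alone, reduce the plasmid dose, and check that puncta overlap a dense-core vesicle marker such as secretogranin II before comparing axons with dendrites.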